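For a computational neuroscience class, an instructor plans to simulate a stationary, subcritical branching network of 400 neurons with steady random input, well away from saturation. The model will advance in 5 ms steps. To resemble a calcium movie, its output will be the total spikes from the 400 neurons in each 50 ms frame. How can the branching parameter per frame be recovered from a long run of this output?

The output includes every neuron in the network. Downward bias can arise in a simulated lattice when spikes from a small, fixed subset are summed into slow frames, and estimates also fall as cells are dropped from zebrafish habenula recordings. With no cells omitted, the ordinary derivation applies.

Let a(t) be total activity at one step, μ the branching parameter per step and h the mean input. Then

E[a(t + 1) | a(t)] = μ·a(t) + h.

Iterating shows that the covariance between steps separated by s is proportional to μ^s.

Each frame sums ten steps. For frames k apart, with k ≥ 1, step i in the earlier frame and step j in the later one are separated by 10k + j − i. Summing their covariances gives a constant multiplied by μ^(10k). Dividing by the variance of the frame totals gives the regression slope

r(k) = b·m^k, where m = μ^10.

Framing thus changes the prefactor b and the time unit, while preserving exponential decay. Calculate the slopes from the full output, fit b and m from lag one onward, and report m per 50 ms frame.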